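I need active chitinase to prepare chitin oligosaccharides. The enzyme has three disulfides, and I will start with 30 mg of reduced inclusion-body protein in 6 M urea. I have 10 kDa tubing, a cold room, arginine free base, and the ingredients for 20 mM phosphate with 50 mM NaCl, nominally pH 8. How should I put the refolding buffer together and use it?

One of your ingredients is basic enough to overwhelm the buffer, so the order of preparation matters. Such an additive supplies both a molecule and a new pH, and either may benefit the protein. Restoring the nominal value can discard part of the treatment.

In your case, 50 mM arginine free base gives pH 10–10.5. Alkalinity probably keeps the chains apart by charge and helps their disulfides rearrange. Although no threshold is known, one three-disulfide chitinase aggregates when the buffer is brought back down, and if yours does too, you could have little enzyme for the digests.

Set the phosphate and salt to pH 8.0 first, add 8.71 g/L arginine, and record the cold pH without correcting it. Take two portions to pH 9 and 8 with HCl for comparison. Lower the urea in stages on ice, ending at no more than 0.5 mg/mL protein, and dialyse a small bag in each buffer for 16 hours, then 6–12 hours after a change. Assay all three at the same pH, and refold the rest in whichever returns the most total activity.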